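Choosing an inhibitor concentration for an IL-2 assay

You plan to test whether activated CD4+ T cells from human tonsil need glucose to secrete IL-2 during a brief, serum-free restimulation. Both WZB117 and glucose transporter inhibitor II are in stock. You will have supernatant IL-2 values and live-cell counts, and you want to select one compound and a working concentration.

Do not choose by survival alone, because a tolerated dose can disturb respiration. In activated human CD4+ T cells assayed this way, WZB117 decreases oxygen consumption rate (OCR) at 1 µM and halts glycolysis only at 100 µM. Inhibitor II halts glycolysis at 25 µM, but elevates OCR at 1 µM and depresses it from 12.5 µM. Experience differs among labs, so test both on your tonsil cells.

1. Measure starting OCR and acidification in glucose-free, serum-free, bicarbonate-free medium containing 1 mM glutamine.
2. Treat separate wells with vehicle or 1, 5, 12.5, 25, 50 or 100 µM compound, and monitor for 24 minutes.
3. Bring glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L to show that the acidification is glycolytic.
4. Against time-matched vehicle, reject doses that alter OCR before glucose, which is the chief test, or lower it afterwards.
5. Also reject doses that harm viability or leave much of the glucose-driven acidification.

Use a remaining dose, bearing in mind that other off-target effects are possible. If none remains, try measuring IL-2 with glucose withdrawn and added back.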